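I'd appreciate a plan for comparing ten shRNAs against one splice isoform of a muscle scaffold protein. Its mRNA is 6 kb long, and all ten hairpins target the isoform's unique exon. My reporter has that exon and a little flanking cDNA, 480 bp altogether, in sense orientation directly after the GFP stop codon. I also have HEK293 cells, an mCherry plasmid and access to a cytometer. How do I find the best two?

Test all ten hairpins side by side on the reporter you already have. Rebuilding is warranted when an insert runs to around 1.5–3 kb, where silencing can be underestimated and sites remote from GFP tend to score poorly. The remedy there is a set of separate 400–650 bp reporters. Your insert is 480 bp and contains every site, so it needs no dividing. The rest of the 6 kb message is absent from the plasmid and adds no distance.

1. Check each target against the reporter's sequence, so that a cloning error cannot pass for an inactive hairpin.
2. Seed the cells evenly and co-transfect each hairpin with the reporter and mCherry. Hold DNA amounts and ratios constant, and use replicate wells.
3. On the same plate, include the empty hairpin vector and a non-targeting hairpin, each with both fluorescent plasmids. One control set serves all ten candidates. Prepare untransfected and single-colour cells for gating and compensation.
4. Run the cells at 48 hours with identical settings throughout. For each colour, take the percentage of positive cells times their geometric mean fluorescence, giving G for green and R for red.
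5. Work out percentage knockdown as 100 × [1 − (G/G₀)/(R/R₀)], taking G₀ and R₀ from the empty-vector wells. The non-targeting hairpin should come out near zero.
6. Rank the candidates on that value, preferring those above approximately 75% with R/R₀ close to one. A large shift in red suggests uneven transfection or a nonspecific effect, so repeat those samples. Regard gaps within replicate scatter as ties.
7. Take the leading three or four into cells that express the isoform, because the natural RNA may fold differently from the reporter. Measure it by isoform-specific RT-qPCR, check that the other isoforms are spared, and keep the two that perform best.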